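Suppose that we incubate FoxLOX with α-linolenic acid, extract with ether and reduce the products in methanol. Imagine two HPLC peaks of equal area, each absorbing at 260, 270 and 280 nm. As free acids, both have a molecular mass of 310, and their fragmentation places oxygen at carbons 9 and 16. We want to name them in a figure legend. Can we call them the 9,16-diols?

Yes, we can. Some of you will hesitate, because you remember that extracts from this enzyme and substrate contain two 9-methoxy-16-hydroxy trienes after they have been handled in methanol. Those also come in equal amounts, and they are probably solvent artifacts. If all we had were two matching peaks with triene absorption, we couldn't choose between the assignments.

But look at the mass. A dihydroxy octadecatrienoic acid weighs 310. Replace one hydroxyl with a methoxy group and you add 14, which makes 324. In negative mode, that means an ion at 309 for a diol and at 323 for a methoxy compound. Our masses belong to the free acids, so there is no ester methyl group to confuse the count.

However the methoxy compounds arise, these two peaks are too light to be them. Comparing storage solvents would add nothing to this identification, and a 1:1 pair of diols is an expected product of the incubation. We label both peaks as 9,16-diols and finish the figure.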